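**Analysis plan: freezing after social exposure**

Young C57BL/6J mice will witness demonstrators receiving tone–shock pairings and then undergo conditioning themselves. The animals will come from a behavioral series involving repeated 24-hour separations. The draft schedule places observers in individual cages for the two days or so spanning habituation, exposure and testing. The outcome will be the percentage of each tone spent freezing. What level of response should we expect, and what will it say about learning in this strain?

Most analysts would first average freezing over all tones and read the mean as the strain's learning ability. Under the draft schedule, that would mislead. Young C57BL/6J observers with this history freeze less when housed alone than when kept in groups, mainly during their own tone–shock trials. With every observer isolated, no statistical adjustment could separate housing from weak learning.

The schedule is therefore amended. Observers will remain with cagemates before and between sessions and will be separated only briefly for procedures. We expect more freezing during direct conditioning than the draft would have produced. This holds whether isolation reduces the boost from witnessing distress or lowers conditioning or freezing generally, a question this design will not settle.

For each mouse, we will calculate two means. The first will cover the initial tone-only responses, as the cleaner measure of socially acquired fear. The second will cover responses after direct shocks begin. We will report both with the animals' housing history, and base our conclusions about the strain on group-housed observers.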